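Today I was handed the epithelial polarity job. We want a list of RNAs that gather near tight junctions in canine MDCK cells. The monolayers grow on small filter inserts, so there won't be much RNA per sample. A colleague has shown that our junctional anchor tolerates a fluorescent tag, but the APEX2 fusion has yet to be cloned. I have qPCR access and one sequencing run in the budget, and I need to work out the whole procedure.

My biggest decision is to label with 5 mM biotin-aniline. Copying the 0.5 mM used for proteins would cost me scarce RNA. Biotin-phenol at 5 mM would win on a protein blot but add substantial off-target RNA, whereas biotin-aniline should stay specific.

1. Since I'm cloning anyway, I'll try APEX2 L242F, expecting roughly 1.5 to 2 times the RNA. It leans slightly more cytoplasmic, so I'll image the fusion carefully. I'll also make a cytosolic version.

2. I'll incubate the monolayers in medium with 5 mM biotin-aniline for 30 minutes at 37°C. This alone should barely affect viability, although the complete reaction is toxic.

3. I'll apply 1 mM hydrogen peroxide for 10 seconds. With L242F, a full minute adds little.

4. I'll quench three times using 10 mM ascorbate, 10 mM azide and 5 mM Trolox, extract immediately and treat with DNase. After saving some input, I'll capture the rest on streptavidin.

5. The evidence comes only from HEK293T cells, and 5 mM may not be the best dose, so I'll pilot it alongside 0.5 mM by RT-qPCR. With equal cDNA fractions assayed, percent recovery is 100 × k × 2^(Ct_input − Ct_enriched). Here k is the input mass reverse transcribed, divided by the mass put into the pulldown, divided by the fraction of eluate reverse transcribed. For 0.1 µg, 5 µg and half the eluate, k is 0.04.

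6. I'll divide recovery of an expected local RNA by that of a nuclear RNA these cells express. I keep 5 mM if yield goes up and this ratio holds.

7. Junctions are open to the cytosol, so I'll sequence the identically labeled cytosolic line as my reference. A no-peroxide control alone would let ordinary cytosolic RNAs pass as hits. I'll set the cutoff by ROC analysis of known positives and negatives, then confirm new candidates by single-molecule FISH.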